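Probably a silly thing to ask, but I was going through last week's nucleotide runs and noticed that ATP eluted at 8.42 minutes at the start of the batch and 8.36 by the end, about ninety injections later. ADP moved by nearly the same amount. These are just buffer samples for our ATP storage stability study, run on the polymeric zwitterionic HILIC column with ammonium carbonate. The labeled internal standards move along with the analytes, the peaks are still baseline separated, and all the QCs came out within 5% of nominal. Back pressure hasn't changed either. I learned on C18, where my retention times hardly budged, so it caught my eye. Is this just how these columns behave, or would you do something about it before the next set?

That's normal for these columns, and I'd run the next set as it is. A shift of 0.06 minutes is about 0.7% over ninety injections, which is good for HILIC. Your internal standards track it, and the resolution, QCs and pressure all say the method is working, so last week's data are fine.

HILIC retention depends on a water layer on the stationary phase, which settles slowly and responds to small changes in solvent composition, pH and temperature. Ammonium carbonate also loses ammonia and carbon dioxide as it stands, so a little more movement than you saw on C18 is expected.

Just keep up the usual habits. Make the buffer fresh and the same way each time, keep the bottles capped, and hold the column temperature and re-equilibration time constant. Three to five conditioning injections at the start help, and if you use scheduled acquisition, leave about half a minute of margin on either side of each peak. A new bottle of mobile phase may well move things more than this whole batch did.

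I'd only investigate if the drift grew to several tenths of a minute within a batch, the peaks began tailing or merging, or the QCs started trending. In that case, try fresh mobile phase and longer equilibration first, then the manufacturer's column wash.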